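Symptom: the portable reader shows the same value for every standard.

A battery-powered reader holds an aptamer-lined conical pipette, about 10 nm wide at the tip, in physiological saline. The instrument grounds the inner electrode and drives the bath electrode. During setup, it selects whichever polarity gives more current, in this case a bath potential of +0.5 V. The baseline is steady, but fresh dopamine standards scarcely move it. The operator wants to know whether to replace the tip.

Keep the tip for now and set the bath to −0.5 V. This makes the interior positive and selects the low-current branch. Rerun the standards, dividing each change in current magnitude by the blank magnitude.

Aptamer switching changes the coating's charge density and is thought to change its ion permeability too. At the automatically chosen polarity, the two effects nearly cancel, so a working sensor can look dead. At the opposite polarity they add: contraction reduces the current, and expansion increases it. Confirm any recovered response by checking that a scrambled-sequence tip stays flat.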